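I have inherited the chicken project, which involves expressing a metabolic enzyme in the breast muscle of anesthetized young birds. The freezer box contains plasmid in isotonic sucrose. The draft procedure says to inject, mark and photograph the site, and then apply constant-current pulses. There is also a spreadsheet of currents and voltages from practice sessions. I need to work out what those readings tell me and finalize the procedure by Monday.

Each voltage in that spreadsheet is what the instrument needed to push its set current through the muscle at that instant. I can therefore calculate conductance as I/V and approximate the relative field as baseline conductance over treatment conductance. I will need uninjected muscle for the baseline, since saline would raise it.

Sucrose conducts poorly, but living tissue will not stay that way while I take photographs. In mice, roughly two fifths of the dip is gone in a minute, and expression falls by about half. By five minutes, conductance is back to normal or perhaps higher. I cannot count on a big injection to buy time.

So I will mark first and photograph last. With electrodes on the needle and the instrument armed for double the baseline voltage, I will inject, center and fire without pausing, logging the same short interval for every bird. Any reading at or above baseline conductance will send me looking for delay, leaks or poor placement.

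I do not know the recovery rate in chickens. I will check it using separate muscles at zero, one and five minutes, assaying the enzyme too.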